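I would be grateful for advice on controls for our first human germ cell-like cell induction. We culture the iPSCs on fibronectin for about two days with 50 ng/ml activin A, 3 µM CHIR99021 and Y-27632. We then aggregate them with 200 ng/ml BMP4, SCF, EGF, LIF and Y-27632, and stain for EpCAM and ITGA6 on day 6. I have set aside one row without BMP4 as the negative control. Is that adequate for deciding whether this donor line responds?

Your preinduction contains a WNT agonist but no BMP4, so the cells first meet added BMP4 when they aggregate. Omission wells become misleading when BMP4 has already been given alongside the WNT agonist. Some lines primed that way can specify without another dose, and may even do best without it. Your cells have no such exposure, so go ahead with 200 ng/ml and keep your negative row.

Seed both conditions from one suspension, with identical cell numbers and all other supplements matched. On day 6, select live single cells and use fluorescence-minus-one controls to check the staining boundaries. Look for a distinct EpCAM-high, ITGA6-high population that is essentially missing from the omission row. Report its percentage and its number per aggregate.

Undifferentiated cells also carry these surface proteins, so sort the population and confirm SOX17, TFAP2C and NANOS3, with low SOX2. Repeat from another passage before judging the line. If the response is weak, check the BMP4 stock and adjust the length of preinduction, which often needs tuning between donors.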